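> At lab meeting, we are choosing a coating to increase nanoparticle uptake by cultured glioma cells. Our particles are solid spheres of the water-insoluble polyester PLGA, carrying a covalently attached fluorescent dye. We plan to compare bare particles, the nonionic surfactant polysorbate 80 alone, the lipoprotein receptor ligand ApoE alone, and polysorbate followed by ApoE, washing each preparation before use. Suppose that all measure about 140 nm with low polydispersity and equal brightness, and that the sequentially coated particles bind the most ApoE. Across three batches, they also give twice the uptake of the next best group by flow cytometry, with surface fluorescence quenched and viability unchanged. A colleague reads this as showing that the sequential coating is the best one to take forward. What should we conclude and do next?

I have a twofold advantage across three batches, and I want to see whether anything other than uptake could plausibly produce it. My first thought is that the surfactant might change the particles. Polysorbate can dissolve or remodel a lipid carrier, but these are solid PLGA spheres, and all remain near 140 nm with narrow distributions. It could extract a loosely loaded dye and ferry it into cells, but this dye is covalently attached and brightness is equal. PLGA generally degrades over weeks, so little should be released during an assay lasting hours.

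Could leftover surfactant make the cells leaky? Spheres this size offer about 33 square metres per gram, and a monolayer at roughly a milligram per square metre amounts to 3% of their mass. At an illustrative dose of 100 micrograms per millilitre, complete desorption would release only about three micrograms per millilitre. That is very mild, the preparations are washed, and viability is unchanged. The polysorbate-only group also covers a simple surfactant effect.

Unequal delivery to the cells seems no more promising. Particles of this size and density settle only about ten micrometres an hour while diffusing over a hundred in that time, and the matching sizes make both processes similar across groups. Extra ApoE could make particles stick to the outside of cells, but surface fluorescence was quenched. Saturation of uptake would tend to shrink the difference.

Washing or exchange with proteins in the medium might remove some ApoE, yet the advantage appeared despite whatever loss occurred. Greater ApoE binding fits a receptor-mediated explanation without proving it. However, I am choosing a coating to increase uptake in these cultured cells, and a receptor-blocking experiment would leave the ranking the same whichever way it came out.

None of these alternatives holds up well, so I am fairly confident that my colleague is right. Polysorbate followed by ApoE gives the greatest uptake of the four preparations, and I would take it forward as it stands.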